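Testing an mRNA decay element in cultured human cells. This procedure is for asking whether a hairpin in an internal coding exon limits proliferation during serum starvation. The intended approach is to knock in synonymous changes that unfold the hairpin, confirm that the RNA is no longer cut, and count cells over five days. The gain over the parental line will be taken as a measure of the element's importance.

1. Also build a small in-frame deletion, because your hairpin follows a usable 5′ splice site. In budding yeast BDF2, a synonymous edit removes detectable cleavage yet creates a used 3′ splice site, and rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion. This isn't established for human genes.
2. Compare both lines where rescue is clear but unsaturated, so that differences can show.
3. Treat a gap as an effect specific to either allele, and don't dismiss the element on weak substitution rescue. If they agree, proceed with the substitution.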